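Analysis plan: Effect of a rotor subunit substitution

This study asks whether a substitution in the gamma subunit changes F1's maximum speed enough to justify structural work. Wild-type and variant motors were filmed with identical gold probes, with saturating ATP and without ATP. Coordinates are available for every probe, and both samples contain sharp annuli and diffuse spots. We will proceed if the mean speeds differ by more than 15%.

Both inclusion and speed will come from directional spectra. Keeping only annuli can exclude most rotors and lower a mean by roughly a fifth, so unequal bias could decide our comparison. Angle counting would miss revolutions in diffuse spots.

From each single probe's x + iy spectrum, we will take forward power F and backward power R. Inclusion requires sum(F − R)/sum(F + R) of at least 0.15, excluding drift, tightened against ATP-free controls. A Gaussian fit to F − R while spinning locates the speed. Since the bias's magnitude is uncertain, we will compare annuli with other rotors within each genotype.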